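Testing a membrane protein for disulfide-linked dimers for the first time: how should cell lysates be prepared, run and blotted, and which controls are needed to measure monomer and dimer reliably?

Block free thiols before lysis, so that disulfides can't form in the tube, and compare nonreduced and reduced aliquots.

- Rinse cells in cold PBS with fresh 20 mM N-ethylmaleimide (NEM), lyse in RIPA with NEM and protease inhibitors, and clarify.
- Heat in SDS buffer with or without 100 mM DTT at 70°C for 10 minutes (37°C for 30 for multipass proteins).
- Run 20 µg on a gradient gel, separating the sets with empty lanes because DTT diffuses. Wet-transfer to PVDF.
- Include knockout lysate, transferrin receptor as a positive control and, ideally, a cysteine mutant.

The dimer should collapse with DTT. Measure dimer/(dimer + monomer) across three independent experiments, checking linearity with a dilution series. To distinguish homodimers from another partner, co-immunoprecipitate two differently tagged versions.

If only the nonreduced lanes smear, aggregates may be hiding monomer. Try titrating β-mercaptoethanol up to about 1%, checking that the dimer survives, since even this can break accessible disulfides.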